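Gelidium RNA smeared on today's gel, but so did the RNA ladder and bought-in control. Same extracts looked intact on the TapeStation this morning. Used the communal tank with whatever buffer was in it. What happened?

Your best bet is RNase in the communal tank or its buffer. The ladder and bought-in control smeared too, and the extracts were intact this morning, so your Gelidium RNA is very probably fine. Shared tanks often pick up RNase A from plasmid minipreps.

Clean the tank, tray and comb with detergent, then an RNase remover or 3% hydrogen peroxide for ten minutes, and rinse well with RNase-free water. Make both gel and running buffer fresh. Heat the samples and ladder in formamide loading dye at 70°C for five minutes, chill on ice, and run on 1 to 1.2% agarose at about 5 V/cm for 30 to 40 minutes.

Exhausted or mismatched buffer is the next possibility, especially if the gel ran hot or the dye front was distorted, and fresh buffer fixes that too. The other shared suspect is contaminated loading dye or water. Before using more sample, run ladder with the old dye and water beside ladder with fresh ones in the cleaned tank. If both are sharp, the tank or buffer was responsible. If only the first smears, discard those reagents.

If you only needed an integrity check, skip the repeat and trust the TapeStation. Keep the stocks at −80°C, and recheck one only if you added the suspect dye or water directly to it.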